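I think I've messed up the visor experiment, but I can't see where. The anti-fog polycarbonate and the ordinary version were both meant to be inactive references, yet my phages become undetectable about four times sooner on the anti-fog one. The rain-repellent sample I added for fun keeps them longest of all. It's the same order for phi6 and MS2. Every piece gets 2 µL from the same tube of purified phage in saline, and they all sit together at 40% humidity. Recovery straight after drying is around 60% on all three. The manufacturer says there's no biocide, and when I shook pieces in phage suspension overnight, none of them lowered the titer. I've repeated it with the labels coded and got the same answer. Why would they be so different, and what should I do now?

I doubt you've messed up. My best bet is wetting. Anti-fog coatings spread drops, while rain repellents bead them, packing the same dose into less area. Denser deposits stay detectable longer, and slower drying may contribute. Your submerged test would miss this.

Photograph the drops beside a ruler, note drying times and calculate PFU per mm² wetted. Then match that density by spreading 2 µL over equal marked areas, confined by a hydrophobic ring on anti-fog. If drops retract, set each concentration to target density × footprint / drop volume, reporting the unequal doses and drying times. Add a tenfold lower density on each material. If survival time against density falls on one curve, that's probably your explanation.

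Otherwise, suspect drying speed or coating surfactant concentrating during drying, and try prewashed pieces. RT-qPCR on eluates would help separate inactivation from phage gradually sticking. For future references, match your test surface's wettability or phage density. To mimic real splashes, keep identical drops and report their densities.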